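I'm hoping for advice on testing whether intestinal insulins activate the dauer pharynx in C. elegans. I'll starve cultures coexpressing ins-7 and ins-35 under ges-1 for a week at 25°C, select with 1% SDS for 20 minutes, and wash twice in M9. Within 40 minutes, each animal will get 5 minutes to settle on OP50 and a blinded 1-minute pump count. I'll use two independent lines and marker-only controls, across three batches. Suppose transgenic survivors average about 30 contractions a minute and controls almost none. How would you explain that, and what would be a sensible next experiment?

Let's draw the timeline first, because food is a recovery signal and extra insulin could speed dauer exit. Might we just be watching the transgenics wake up sooner on OP50? Our count ends six minutes after they reach food, whereas pumping normally resumes over roughly a few hours of recovery. We would need an acceleration of more than tenfold. Even if we start the clock when they leave the starved plate, we have only about an hour, spent mostly in detergent and buffer. Recovery triggered by the assay is therefore an unlikely source of 30 contractions a minute.

Next we go back a step and ask whether the transgenics were dauers at all, since these insulins could favour incomplete dauers or exit during the week of starvation. Here the SDS helps us. Surviving 20 minutes in 1% SDS depends on the protective cuticle and sealed mouth, so recovered, feeding larvae are removed. A few animals just beginning to exit might survive, but they would have to be common, or pump very fast, to produce that average. There is also no contradiction between survival and pumping, because the pharyngeal muscle can contract behind a closed mouth.

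So, with both lines agreeing and marker-only controls nearly silent, we read this as intestinal ins-7 and ins-35 overexpression being sufficient to partly activate the pharynx in SDS-resistant dauers. The rate is well below the roughly 200 or more a minute of feeding worms, and it needn't mean ingestion. The likeliest explanation is that the secreted peptides act through DAF-2 to reduce DAF-16 activity in the pharynx or the neurons controlling it. Next, we could deplete DAF-2 with an auxin-inducible degron after dauers have formed, separately in pharyngeal muscle and neurons, and repeat the assay. Loss of the transgene-induced pumping would tell us where the signal is received.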